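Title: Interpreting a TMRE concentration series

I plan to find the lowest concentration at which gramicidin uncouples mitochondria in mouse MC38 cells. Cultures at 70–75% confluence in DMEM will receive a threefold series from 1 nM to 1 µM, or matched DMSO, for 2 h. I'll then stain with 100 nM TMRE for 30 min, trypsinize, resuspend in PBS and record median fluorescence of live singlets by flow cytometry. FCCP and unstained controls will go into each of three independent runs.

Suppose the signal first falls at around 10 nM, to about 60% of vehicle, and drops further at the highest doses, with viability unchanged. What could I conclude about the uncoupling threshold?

TMRE is a permeant cation that accumulates in two steps. The plasma membrane potential concentrates it in the cytosol, and the mitochondrial potential concentrates it again in the matrix. At equilibrium, each step gives about tenfold accumulation per 60 mV, so whole-cell fluorescence depends on both voltages.

Gramicidin forms channels for monovalent cations, and the first membrane it meets is the plasma membrane. At nanomolar concentrations it can let sodium in and potassium out, depolarizing the cell. That lowers cytosolic TMRE, and therefore mitochondrial TMRE, even if the mitochondria remain fully polarized. A fall to 60% needs only about 14 mV of depolarization, assuming an unquenched signal, which is well within a resting potential of a few tens of millivolts.

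You could therefore conclude that about 10 nM gramicidin reduces TMRE accumulation, but you could not call that the uncoupling threshold. Plasma membrane depolarization could explain the whole initial drop. The further fall at high doses may include real uncoupling, but this series cannot show where it begins. Unchanged viability doesn't help, because depolarized cells still exclude viability dyes, and FCCP only confirms that the stain responds to a loss of mitochondrial potential.

To find the threshold in intact cells, measure oxygen consumption across the same series with oligomycin present. Uncoupling will raise oligomycin-resistant respiration, while the inhibitor prevents the rise that would otherwise come from the sodium pump using more ATP. You can support this by repeating the TMRE series in high-potassium medium, where vehicle and treated cells are both already depolarized, using a nonquenching dye concentration of roughly 5–20 nM kept present during acquisition. The lowest dose that raises leak respiration and still lowers TMRE under those conditions is your threshold, and it may lie well above 10 nM.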